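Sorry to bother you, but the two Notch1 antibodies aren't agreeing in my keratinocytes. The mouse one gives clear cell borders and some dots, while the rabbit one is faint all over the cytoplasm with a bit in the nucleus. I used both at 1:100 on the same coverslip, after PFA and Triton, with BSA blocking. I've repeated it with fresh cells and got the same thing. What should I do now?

Check the epitopes on both datasheets first, because the antibodies may be seeing different forms of Notch1. Borders and dots are what I'd expect for receptor at the membrane and in endosomes, so I'd provisionally trust the mouse. The rabbit pattern is most likely background, unless it is specific for cleaved Notch1 (often labelled Val1744), in which case weak nuclear staining without borders could be real. An ordinary intracellular domain antibody should show borders too.

Next, stain control and Notch1 siRNA cells 48 to 72 hours after transfection, using each antibody separately and including a coverslip without primary. Try the rabbit at 1:50, 1:200 and 1:500, blocking with 5% serum from the secondary's host. Real signal should fall with knockdown, while haze without primary points to the secondary or autofluorescence.

If the rabbit is cleavage specific, there's a quicker test. Compare cells given 10 µM DAPT overnight with cells given about 2 mM EDTA for 10 minutes and then 30 minutes back in medium. Nuclear signal should fall with DAPT and rise after EDTA. Wash gently, as EDTA loosens the cells.

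If the rabbit signal doesn't respond, try cold methanol fixation once, then move on with the mouse, provided it passes the knockdown. Cleaved Notch1 is usually much easier to measure by blot anyway.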